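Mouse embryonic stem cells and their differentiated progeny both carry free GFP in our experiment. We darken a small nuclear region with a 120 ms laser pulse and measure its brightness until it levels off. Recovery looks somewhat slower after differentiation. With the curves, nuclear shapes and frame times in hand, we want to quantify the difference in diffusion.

Fluorescence moves by diffusion and disappears at bleach rate k, so each pool obeys ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ. Brightness measures their sum. Small Dᵢ means longer exposure, hence a disproportionate share of the darkness. Thus a few percent of slow molecules can reduce a single fitted D without altering the fast one.

Findings on such pools conflict, so test for yours. Solve with the real pulse and delay, fitting one pool per cell type first. Accept another only if it removes repeatable residuals, then compare fast D and slow fraction individually.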